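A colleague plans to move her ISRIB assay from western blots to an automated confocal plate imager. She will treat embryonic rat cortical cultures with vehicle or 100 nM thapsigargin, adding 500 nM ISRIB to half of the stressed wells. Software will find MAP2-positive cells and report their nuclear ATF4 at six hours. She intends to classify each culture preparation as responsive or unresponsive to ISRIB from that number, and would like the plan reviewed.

The detail that stands out is that her software keeps only neurons, the very cells in which ATF4 can miss ISRIB's action. At these doses, the drug suppresses ATF4 in the culture's non-neuronal cells. In the neurons, it lowers nuclear ATF4 only slightly while partly restoring translation. Sharper images and cleaner cell selection will not fix that, so she could label responsive preparations as unresponsive.

The plate needs a second block of wells with the same three treatments. At five hours, these should receive 50 µM homopropargylglycine in methionine-free medium for 30 minutes. After click-chemistry detection, the same imager can measure new protein in each neuron.

Because findings vary from lab to lab, she should use her first plates to see how the two signals behave in her own preparations, setting each against vehicle. Where synthesis rebounds and ATF4 holds steady, the stain is overlooking a real response. The plan should go ahead with the extra wells, and preparations that regain part of their translation belong in the responsive class.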